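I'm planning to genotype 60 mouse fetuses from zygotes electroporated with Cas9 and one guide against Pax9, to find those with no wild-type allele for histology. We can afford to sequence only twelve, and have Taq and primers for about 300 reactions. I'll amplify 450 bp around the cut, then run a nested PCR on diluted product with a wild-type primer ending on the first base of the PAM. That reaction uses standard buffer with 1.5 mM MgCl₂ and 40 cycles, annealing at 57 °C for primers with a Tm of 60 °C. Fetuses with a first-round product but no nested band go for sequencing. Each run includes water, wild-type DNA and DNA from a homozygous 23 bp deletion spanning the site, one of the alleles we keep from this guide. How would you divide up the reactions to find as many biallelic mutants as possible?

Cas9 usually cuts three bases upstream of the PAM, so your wild-type primer reaches only about four bases beyond the cut. A large deletion destroys its binding site, but a one-base insertion or deletion leaves most of it intact. The primer may then pair with a small bulge or a mismatched end, which Taq can occasionally extend.

Once that happens, the primer writes its own wild-type sequence into the product, making a perfect template for every later cycle. With abundant first-round amplicon, annealing three degrees below the Tm and 40 cycles, even rare mispriming could give a full-strength band, although results differ between labs on how readily small indels amplify in standard buffer. Small indels are common Cas9 products, so I think there is a substantial risk that you would discard true biallelic mutants.

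Your controls would look fine throughout. The 23 bp deletion removes the sequence needed for priming, so it should stay negative even under conditions that cannot distinguish a small indel from wild type. Water covers contamination, and requiring a first-round product rules out failed DNA preparations, but neither tests discrimination. Sequencing will catch fetuses selected wrongly, but never those you rejected, and duplicates under the same conditions would probably repeat the error. Mosaic fetuses with real wild-type sequence should also give bands, though you want to exclude those anyway.

I would therefore spend about 60 reactions on calibration before screening. Since you keep other alleles from this guide, choose the smallest indels, ideally single-base changes, as homozygous DNA or cloned amplicons, or use a synthetic fragment if none is suitable. Try higher annealing temperatures, greater template dilution and roughly 20 to 25 cycles, until these stay negative while an equal mixture with wild type is clearly positive. Carry that small indel and the mixture alongside your controls in every run.

Then allow 70 reactions for the first round and 140 for duplicate nested tests, both including controls, leaving 30 for repeats and sequencing templates. Sequence the fetuses with no nested band first, and fill any remaining places with those giving the faintest bands. Some substitutions or indels in repeated bases may still escape, but I am fairly confident this will recover more mutants.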